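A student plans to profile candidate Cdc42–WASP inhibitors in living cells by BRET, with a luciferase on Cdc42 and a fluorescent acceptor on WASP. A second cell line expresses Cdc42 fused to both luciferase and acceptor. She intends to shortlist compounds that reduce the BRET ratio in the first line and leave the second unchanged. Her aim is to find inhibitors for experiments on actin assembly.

The control reporter still contains Cdc42, the very protein that an inhibitor might act on.

**1. Why could her rule discard a useful compound?**

A fall in that reporter could arise from the luciferase, the acceptor, the optics or Cdc42 itself. In Cdc42–IQGAP1 HTRF, some compounds that disrupt the native complex lower the signal from dual-tagged Cdc42 without its partner, while sparing the tags alone. Whether cellular BRET behaves similarly is an open question, but her two lines cannot distinguish that case from interference.

**2. Which addition matters most, and how should she read it?**

She needs a luciferase–acceptor fusion without Cdc42. She should run the same dose series on all three reporters, matching cell type, expression, substrate and exposure time, and normalise each to vehicle. Compounds lowering the Cdc42-free reporter at similar doses should be rejected. Those sparing it should stay, whether they lower the doubly labelled Cdc42 or leave both controls flat.

**3. What should happen to a hit that affects only the control containing Cdc42?**

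It should be tested for binding. One option is thermophoresis of purified Cdc42, free of the reporter domains, beside an unrelated protein with the same purification tag and dye. She can mix 100 nM labelled protein 1:1 with compound to give 244 nM to 500 µM compound, stopping where it no longer dissolves. A dose response from Cdc42 alone supports advancing it, whereas matching responses lower its priority.

In the IQGAP1 system, binding can need roughly ten times the HTRF dose, so she should be wary of a flat curve cut short by solubility. Native Cdc42–WASP co-immunoprecipitation, normalised to bait, can decide those cases and check the other survivors. Reasonable starting conditions are 50 µM in lysate, followed by 0.2 to 50 µM. Any claim about Cdc42 activation needs its own measurement of active Cdc42.

She should build the third reporter and keep her hits until she has its results.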